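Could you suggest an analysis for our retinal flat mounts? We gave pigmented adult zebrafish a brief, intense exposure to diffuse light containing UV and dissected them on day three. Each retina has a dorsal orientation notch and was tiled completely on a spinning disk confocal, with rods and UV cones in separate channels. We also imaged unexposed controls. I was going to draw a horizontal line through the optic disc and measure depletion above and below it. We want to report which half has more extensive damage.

Move your dividing line first. The zebrafish disc sits in the ventral half, and the narrow band of rod damage can run above the disc while remaining mostly below the true middle. Your line could turn a mainly ventral lesion into a dorsal one, even if you normalize for the size of each side.

1. Trace from the ventral margin to the dorsal margin through continuous tissue, avoiding relief cuts. Put the boundary at half that length.
2. Mark lesion borders separately in each channel, since UV cones and rods may be affected in opposite directions. UV cone borders should be sharp. For graded rod loss, fix a cutoff, such as half the signal at matching control positions.
3. Measure the lesion length on each side of the boundary as a percentage of half the trace, and compare within fish.
4. Repeat along matched anterior and posterior traces where the tissue allows.

Flattening stretches the retina, so shift the boundary by your tracing uncertainty and see whether the answer holds. Also report how much damage lies between disc and boundary.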